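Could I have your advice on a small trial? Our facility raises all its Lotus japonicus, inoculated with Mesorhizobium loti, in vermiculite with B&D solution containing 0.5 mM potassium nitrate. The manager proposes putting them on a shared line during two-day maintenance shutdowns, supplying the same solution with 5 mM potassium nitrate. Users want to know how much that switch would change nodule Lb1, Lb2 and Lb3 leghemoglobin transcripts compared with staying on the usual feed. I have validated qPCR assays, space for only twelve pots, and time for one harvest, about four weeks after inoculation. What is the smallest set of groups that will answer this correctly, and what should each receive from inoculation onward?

The choice of control matters most when there are only twelve pots. A nitrate experiment often invites a nitrate-free reference, and the best argument for one here is that 0.5 mM might not be inert. If it already lowered leghemoglobin expression, the response to 5 mM could look smaller than the full effect of nitrate. But every plant in this facility has that history, so any such blunting belongs in the answer. Nitrate-free plants would describe a condition that none of your users grows.

Timing could do real damage. Supplying 5 mM from inoculation would risk altering nodule number and development, which a two-day shutdown in established plants does not reproduce. Both groups must share the usual feed until the switch. By about day 26 there should be functioning nodules, and 48 hours is long enough for nitrate-responsive transcripts to change. Harvesting together controls for age and time of day, so a pre-switch group adds nothing necessary. The result will describe expression at the end of a shutdown.

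The extra potassium and ionic strength would complicate a claim about nitrate specifically, but both come with the manager's proposal, so a potassium chloride group is unnecessary. Similarly, vermiculite retains old solution and will delay the rise around the roots. The same delay will occur on the shared line, so ordinary watering represents it faithfully.

Your assays are validated, leaving variation between pots as the main limit on precision. Plants sharing a pot are not independent, and a third group would cut replication from six to four without improving the comparison users requested.

Use two randomly assigned groups of six pots. Give both B&D with 0.5 mM potassium nitrate from inoculation to day 26. Keep one on that feed and switch the other to B&D with 5 mM for 48 hours, watering as the facility would. Harvest all nodules together on day 28 and compare each transcript with pots as replicates. I am confident that these two groups suffice.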